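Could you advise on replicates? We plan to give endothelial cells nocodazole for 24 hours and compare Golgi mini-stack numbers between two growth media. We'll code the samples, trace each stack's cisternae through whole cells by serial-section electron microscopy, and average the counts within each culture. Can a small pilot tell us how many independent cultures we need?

Counting scattered objects raises the question of whether each is one unit. When neighbours blur together, the tally falls short, however often you repeat it. That can happen with fluorescent Golgi spots after nocodazole, where about half may be paired stacks. Labs disagree on this, so anyone counting spots should check their lengths, allowing roughly 0.6 μm per stack.

The error needs a pair to be mistaken for one, however, and you will trace the cisternae themselves. Two adjoining stacks will be recorded as two, so no length correction is needed. Run your pilot, estimate the variation between cultures, and use an ordinary power calculation with the culture as the replicate.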